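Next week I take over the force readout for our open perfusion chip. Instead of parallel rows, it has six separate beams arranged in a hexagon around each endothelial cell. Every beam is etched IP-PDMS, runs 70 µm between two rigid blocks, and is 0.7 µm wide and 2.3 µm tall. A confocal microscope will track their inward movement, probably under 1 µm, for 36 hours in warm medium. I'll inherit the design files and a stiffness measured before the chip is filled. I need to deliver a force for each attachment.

The hexagon changes the layout, but each side is still a slender, etched IP-PDMS beam clamped at its ends and pulled sideways. Such beams have only about a sixth of their dry measured stiffness once submerged. The number I'm inheriting would therefore make every cell look about six times too strong.

Could I work from the design files? The bending formula with a dry modulus would give roughly an eighth of the wet stiffness, and nonlinear finite elements about a third. What I really need is time on an atomic force microscope with a liquid cell.

The probe can't push sideways inside a hexagon, so I'll print copies of one side at a substrate edge and give them the chip's usual etch. Turning that substrate through 90° will line the probe up with the cells' pull.

I expect something near 0.002 N/m wet. A tipless cantilever with k_c around 0.005 N/m is within the threefold match I need, and I'll calibrate it submerged. Then I'll collect slow curves of force against piezo travel, first on bare substrate and then at the beam's centre. My starting settings will be a 1.2–2 nN setpoint and 3–8 µm of travel.

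The substrate slope over the beam slope gives me S. From there, k = k_c/[(S − 1)cos²θ], with θ being the cantilever's tilt in our holder. I'll repeat this in medium at 37°C across 36 hours, expecting the value to stay nearly steady.

For a central attachment, my script will use F = kδ. Cells won't always grip the centre, so I'll also log each attachment's fractional position ξ, measure the deflection δ at that spot, and use F = kδ/[64ξ³(1 − ξ)³].

My first job is to get the edge beams into the print queue, so that the wet stiffness is in the script before anyone exports a force.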